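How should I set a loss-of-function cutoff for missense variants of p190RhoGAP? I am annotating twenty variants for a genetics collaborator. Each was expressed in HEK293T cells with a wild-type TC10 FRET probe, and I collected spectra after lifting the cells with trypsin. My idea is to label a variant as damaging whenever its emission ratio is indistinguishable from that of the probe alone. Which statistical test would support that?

The natural first move is an equivalence test against probe alone, but here that could label even normal p190RhoGAP as damaging. Trypsinizing these cells can by itself push the TC10 probe from almost fully on to baseline. Working and broken GAPs then look alike, whatever statistics you use.

Check your starting point with active and inactive mutant probes prepared just like your samples. Taking R as blank-subtracted emission at 527 nm over 475 nm, compute (R − R_inactive)/(R_active − R_inactive) for probe alone. If that is near zero, or normal p190RhoGAP produces no decrease, these data cannot classify variants.

Then remeasure without lifting the cells, using coated plates and a bottom-reading instrument at about 48 hours. Include both mutant probes, normal p190RhoGAP, and Rap1GAP1 as an unrelated control. Confirm that probe alone now scores near one and that the normal protein lowers it. Set your cutoff between those two conditions, using at least three independent transfections and checking variant expression. Your suspension protocol is better suited to GEF variants, which need a low starting signal.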